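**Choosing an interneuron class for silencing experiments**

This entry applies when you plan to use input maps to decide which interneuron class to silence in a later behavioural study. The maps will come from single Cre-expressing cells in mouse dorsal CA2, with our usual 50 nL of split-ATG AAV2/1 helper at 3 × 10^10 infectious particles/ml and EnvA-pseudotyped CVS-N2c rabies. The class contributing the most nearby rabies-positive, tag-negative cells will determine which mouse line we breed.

Run no-Cre controls, and test the leading class against them before committing to a line.

1. **Inject a few mice with the same lots and doses, omitting Cre.** Expect up to about 20 labelled cells near the site. They have no clear tag, so they resemble inputs and can reorder a ranking built on a few dozen cells.
2. **Keep survival times equal.** Labelling in Cre-injected brains builds up after the rabies injection, so timing affects the comparison.
3. **Record local and distant cells separately.** Medial entorhinal cortex escapes this background, while other regions must be checked individually.
4. **Set aside local totals no greater than the highest control.** Background alone could account for them.
5. **Subtract that highest count from the leading class and the local total.** This assumes the worst for your candidate. With 29 parvalbumin cells, 8 in the next class and a control maximum of 17, parvalbumin still leads by 12 to 8. Don't quote the resulting share as connectivity, a use for which it is untested.
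6. **Breed the line if its class still leads.** Otherwise, treat the ranking as unresolved and postpone the choice.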